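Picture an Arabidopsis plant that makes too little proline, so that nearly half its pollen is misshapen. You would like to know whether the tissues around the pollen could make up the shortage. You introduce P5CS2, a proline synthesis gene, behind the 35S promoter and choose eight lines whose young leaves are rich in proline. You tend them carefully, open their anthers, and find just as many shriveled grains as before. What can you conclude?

Very little, until you measure the flowers. This transgene can work well in a rosette and then go quiet at flowering, taking proline back down to the mutant level. You could discard the quiet lines, but what if that means all eight?

What you do is give them mild salt. Dissolve 5.84 grams of sodium chloride per liter, which is 100 millimolar, and water twice weekly from the beginning of flowering to the end. That can restore floral proline without evidently worsening the pollen. Yes, salt can harm pollen, so watch your salted wild type and reduce the dose if necessary.

Grow wild type, mutant and transgenic both ways. Salt induces the native P5CS1 gene, so your key comparison is salted transgenic against salted mutant. In at least three inflorescence samples each, you want a clear gain, approaching unstressed wild type. Do check, because this comes from a single laboratory and the mechanism is unknown.

Now score flowers that developed under treatment, test transmission through crosses, and confirm the promoter's pattern with GUS. Still no rescue? Try a tapetum promoter before you dismiss every surrounding tissue.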